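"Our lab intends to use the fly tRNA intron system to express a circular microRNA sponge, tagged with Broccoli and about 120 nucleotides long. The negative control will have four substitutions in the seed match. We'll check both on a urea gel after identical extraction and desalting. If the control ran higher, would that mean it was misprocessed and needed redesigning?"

"Salt often gets blamed for shifted bands, but your samples will be desalted alike. Think instead about using travel through a gel as proof of identity. Two rings of equal length can travel differently, probably because some sequence-dependent structure persists. Changing the seed match changes the ring's sequence, so a sound control could look oversized and be thrown away.

"A higher band wouldn't establish misprocessing. Substituting a few helix bases can reproducibly hold back a tRNA intron circle whose junction is normal, and one junction sequence can come from a pair of bands. Whether seed changes do this is untested, but I'd put conformation or modification first among the possible explanations.

"Before redesigning, run divergent RT-PCR on sponge and control, and compare several cloned junctions from each with your designs. If they match, you have no evidence of miscutting and no reason on that score to replace the control. Meanwhile, record the slower migration without attributing it to cleavage."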